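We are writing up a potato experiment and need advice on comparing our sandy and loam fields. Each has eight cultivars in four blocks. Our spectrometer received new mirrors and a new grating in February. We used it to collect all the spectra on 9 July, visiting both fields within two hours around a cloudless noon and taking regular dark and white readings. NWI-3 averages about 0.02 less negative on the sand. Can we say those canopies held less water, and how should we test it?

Yes, provided the difference stands out from the variation among your blocks. Replacing optics matters when some readings precede the change and others follow it, or when separate instruments cover separate fields. A 970 nm offset can then persist through white referencing, and you need simultaneous measurements with both configurations to remove it. Your refit was in February and every spectrum dates from one July day, so both fields already share a scale. No instrument correction is needed.

1. Inspect the spectra and discard saturated or otherwise faulty scans.
2. Obtain one mean NWI-3 per plot, using (R970 − R880)/(R970 + R880).
3. Run a mixed model with field, cultivar and field-by-cultivar terms, treating blocks within fields as random.
4. Present the sand-minus-loam estimate and its confidence interval, broken down by cultivar if the interaction matters.

An interval wholly above zero supports lower canopy water in the sandy field on that date. With one field of each soil, word the conclusion as a difference between these two fields.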